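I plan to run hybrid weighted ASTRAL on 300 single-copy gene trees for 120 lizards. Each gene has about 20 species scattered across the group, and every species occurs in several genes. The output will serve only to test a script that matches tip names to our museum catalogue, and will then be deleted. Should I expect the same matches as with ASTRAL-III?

**Best answer:** You are using a usually superior method on a mostly empty dataset, where the normal order of merit can change. Your genes lack about 83% of species. Around that level of scattered absence, hybrid weighted ASTRAL can recover fewer correct branches than ASTRAL-III, for reasons that remain unknown. Someone studying relationships would want Asteroid and unweighted ASTER alongside ASTRAL-III.

For that loss to matter, however, something downstream has to depend on the branching. Your script reads only tip names, and the tree is then discarded. Both programs return a tree containing the species in the input, and a lizard on the wrong branch keeps its label.

Expect the same 120 names and therefore the same catalogue matches. Run hybrid weighted ASTRAL once, as planned, and test your script on its output.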